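A hasty reader, seeing fly larvae die when a "salivary-gland-specific" genetic switch activates a cell-death gene, would decide that the glands are indispensable. In fact, larvae can manage without them on soft food, and the switch probably also operates in vital organs. Any tool validated by a limited survey may pick out things that the survey never covered.

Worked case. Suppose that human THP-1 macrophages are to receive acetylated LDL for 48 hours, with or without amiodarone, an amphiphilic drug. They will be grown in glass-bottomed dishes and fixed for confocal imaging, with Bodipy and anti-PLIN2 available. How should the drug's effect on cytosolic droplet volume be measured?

PLIN2, like the switch, comes with a reputation earned elsewhere. Amiodarone disturbs lysosomal lipid handling, creating deposits that might also appear labelled. Counting them could make trapping look like increased droplet storage.

There is a precedent: in mouse macrophages fed cholesteryl hemisuccinate-enriched LDL, PLIN2 can form clear rings around apparently endolysosomal lipid. The effect is unexplained and inconsistent between laboratories, so with amiodarone it is only a possibility to check. Stain for the lysosomal membrane protein LAMP-2 alongside both labels, and set its threshold so that drug-free droplets score negative. In single optical sections, LAMP-2 peaks on either side of the lipid indicate an endolysosome. Sum only PLIN2-positive structures lacking that ring, and tabulate double-positive and unresolved structures apart.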